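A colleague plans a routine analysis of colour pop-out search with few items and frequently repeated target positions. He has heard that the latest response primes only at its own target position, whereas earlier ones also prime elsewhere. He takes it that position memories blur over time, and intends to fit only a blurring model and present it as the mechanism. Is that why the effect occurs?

A quick fit would pass off a candidate explanation as a demonstrated one. The pattern itself is real: transfer is virtually absent one trial back and appears from two back. Blurring reproduces it, but fits somewhat worse than a fixed distance gradient. The pattern might equally reflect a weak general benefit, masked at lag one by an urge to switch responses when the target moves.

He should fit distance-graded, complete and strictly local transfer to the full history, expecting the graded rule to win on AIC. I recommend reporting partial transfer and moving blurring to the discussion.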